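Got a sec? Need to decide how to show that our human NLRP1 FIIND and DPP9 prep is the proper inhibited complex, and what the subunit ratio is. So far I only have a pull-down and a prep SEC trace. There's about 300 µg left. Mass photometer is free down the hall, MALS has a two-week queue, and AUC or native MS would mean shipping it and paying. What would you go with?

I'd book MALS and try the mass photometer today, since it needs only a few micrograms. But first, did you express free UPA separately? The inhibited complex needs one complete, autoprocessed FIIND plus a freed UPA whose N terminus enters the DPP9 active site. Cleaved human FIIND tends to stay assembled, releasing too little UPA, yet still binds DPP9 weakly enough to dissociate on dilution and well enough to pass a pull-down and prep SEC. This may not hold for every prep, so check yours.

If you didn't, use the wait to coexpress both proteins with SUMO-UPA, fused directly at residue 1213 so that cellular SUMO proteases expose the native terminus. Run both preps on SEC-MALS at 0.5 to 1 mg/ml, looking for a heavier species that depends on added UPA. Freeze about 150 µg now for that, and fit overlapping peaks separately, as MALS averages over unresolved species.

DPP9 dimer is about 200 kDa, or roughly 253 with one FIIND and one UPA, and 306 with both sides occupied. Recalculate for your constructs and tags, and don't assume both sides fill.

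For photometry, measure DPP9 alone and the complex at 10 to 20 nM, diluting immediately before recording, with fresh calibration and three repeats. Free FIIND is near or below the detection limit, and one UPA may be hard to call. Bare DPP9 is inconclusive, since even the proper complex may dissociate here. Crosslinking at about 1 µM with 0.5 to 1 mM BS3 for 30 minutes, then quenching and diluting, should help, with crosslinked DPP9 as the control, but can also trap FIIND bound alone.

On a Coomassie gel, confirm autoprocessing and look for a molar excess of UPA over ZU5, as cleavage alone gives equal amounts. Then compare Gly-Pro-AMC cleavage with that of an equal amount of free DPP9, remembering that dilution can relieve inhibition. About 10 µM Val-boroPro should displace the UPA terminus, but FIIND can still pull down DPP9, so look for loss of the heavier species. That and reduced activity make a good case, though showing that NLRP1 itself is restrained takes a cell assay.

I'd pay for native MS only if the exact UPA count remains ambiguous and is central to the paper. AUC would use much of your stock and is mainly worthwhile if you need to study the equilibrium.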